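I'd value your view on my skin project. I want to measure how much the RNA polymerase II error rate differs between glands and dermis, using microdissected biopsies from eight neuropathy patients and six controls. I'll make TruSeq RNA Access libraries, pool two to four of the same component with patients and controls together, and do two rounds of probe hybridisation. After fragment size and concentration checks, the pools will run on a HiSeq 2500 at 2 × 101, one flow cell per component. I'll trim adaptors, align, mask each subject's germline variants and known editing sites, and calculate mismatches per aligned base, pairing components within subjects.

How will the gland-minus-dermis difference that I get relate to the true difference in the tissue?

The first consideration is scale. RNA polymerase II makes roughly one error per 100,000 bases, whereas reverse transcription and PCR contribute roughly one per 10,000, and sequencing roughly one per 1,000. Masking variants and editing sites removes none of this technical background, so true transcription errors will form around one percent of the mismatches.

Subtraction would help only if that background were almost identical in both components. Here each component has its own flow cell, so run quality is completely confounded with tissue. A shift of just 1% in sequencing error would rival the entire polymerase error rate, and considerably larger shifts between runs are ordinary. Pairing within subjects cannot remove it, because every pair carries the same offset, which could even appear highly significant. Mixing patients with controls does not protect this comparison.

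The measured difference will therefore mainly reflect flow cells and library chemistry, and neither its size nor its sign will reliably track the true difference. Sharing pools and flow cells would remove the run confounding, but would leave differences in RNA damage and copying errors. Measuring polymerase fidelity requires a method that copies each original RNA independently several times, such as rolling-circle consensus sequencing, with both components processed together.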